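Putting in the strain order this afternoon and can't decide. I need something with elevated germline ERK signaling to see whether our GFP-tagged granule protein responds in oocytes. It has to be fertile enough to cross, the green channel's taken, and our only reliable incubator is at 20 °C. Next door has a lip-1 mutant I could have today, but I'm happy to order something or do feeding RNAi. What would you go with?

I'd order let-60(ga89) from the CGC. It's a temperature-sensitive Ras gain-of-function allele with well-documented elevation of germline MPK-1 activity, and it leaves your green channel free. It's fertile enough to maintain and cross at 20 °C. The catch is that the strong phenotype needs about 25 °C, but only the animals you're imaging need shifting, and sealed plates in a watertight box in a monitored water bath will do overnight.

Take the lip-1 today as well, since it costs nothing, but don't rest the conclusion on it. Whether losing this proposed MPK-1 phosphatase raises or lowers signaling in oocytes is unsettled, so either result would be hard to interpret without staining your own strain.

Cross males carrying your GFP into ga89 hermaphrodites, single about 24 green F2s, and identify homozygotes by sequencing a PCR product. Check where your tag sits first, because let-60 is on chromosome IV and linkage would mean screening more. Keep a wild-type sibling line as your control.

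Shift L4s for 18 to 24 hours and image around 20 gonads per genotype, alongside unshifted animals. The shifted GFP-only control matters most, because temperature itself can alter granules. Use day-one adults with sperm, compare matching oocyte positions, and image promptly after mounting, since oocyte arrest and time on the slide can both cause condensation. Stain some dissected gonads for dpMPK-1 to confirm that it rose where you're scoring.

If everything must stay at 20 °C, stain unshifted ga89 and lip-1 in one tube with wild type, each prelabeled with a different marker antibody, and use whichever shows a convincing increase in oocytes. I wouldn't use rskn-1 RNAi as a shortcut: losing rskn-1 adds dpMPK-1 in the gonad loop, yet can act like reduced signaling for oocyte growth. I'd save feeding RNAi for the reverse test: if the granules respond to extra signaling, partial mpk-1 knockdown should undo it. Start feeding at L4, because strong early depletion blocks pachytene progression and leaves you without oocytes to score.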